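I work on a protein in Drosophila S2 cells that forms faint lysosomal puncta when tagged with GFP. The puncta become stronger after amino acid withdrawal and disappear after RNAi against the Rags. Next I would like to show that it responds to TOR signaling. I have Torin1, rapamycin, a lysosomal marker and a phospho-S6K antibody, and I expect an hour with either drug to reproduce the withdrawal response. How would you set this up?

Design it so that you can see the puncta decrease. In mammalian cells, starvation releases mTORC1 from lysosomes, but inhibitors can trap it there, potentially blocking other Rag partners. Human AP-5/SPG11/SPG15 resembles your protein in being Rag-dependent and recruited by starvation, yet in HeLa cells an hour of either drug sends it below the fed baseline. That is a serious possibility for you, though I cannot assume it for flies. Another Rag partner, TFEB, accumulates on lysosomes with Torin1.

1. Write separate predictions for kinase activity, Rag loading and TORC1 position. Withdrawal should change all three. The drugs should inhibit the kinase while leaving the Rags in their fed state and TORC1 on lysosomes. Position may dominate the outcome.
2. Compare vehicle, withdrawal and both inhibitors for an hour. Try 250 nM Torin1 and 200 ng/ml rapamycin, confirming that these doses work in S2 cells.
3. Image TOR beside your protein and lysosomal marker, using a validated antibody or a tagged TORC1 subunit. Look for dispersal after withdrawal and persistent puncta after drugs. Phospho-S6K will drop either way and cannot tell you this.
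4. Use Rag RNAi as your floor. If fed cells are hard to distinguish from it, amplify with anti-GFP before proceeding, or a real loss will read as no effect.
5. Apply the same spot threshold everywhere, and include cells with zero puncta. Within each replicate, divide mean puncta per treated cell by the vehicle mean. Ignore overall brightness, which can appear to rise as protein is released.
6. If the drugs lower the ratio, deplete Raptor, confirm that your protein still reaches lysosomes, and treat again. Exclusion by trapped TORC1 predicts that the loss will disappear.

That rescue is not established even for the human complex, which can sometimes share organelles with mTORC1, so describe competition as a working hypothesis.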